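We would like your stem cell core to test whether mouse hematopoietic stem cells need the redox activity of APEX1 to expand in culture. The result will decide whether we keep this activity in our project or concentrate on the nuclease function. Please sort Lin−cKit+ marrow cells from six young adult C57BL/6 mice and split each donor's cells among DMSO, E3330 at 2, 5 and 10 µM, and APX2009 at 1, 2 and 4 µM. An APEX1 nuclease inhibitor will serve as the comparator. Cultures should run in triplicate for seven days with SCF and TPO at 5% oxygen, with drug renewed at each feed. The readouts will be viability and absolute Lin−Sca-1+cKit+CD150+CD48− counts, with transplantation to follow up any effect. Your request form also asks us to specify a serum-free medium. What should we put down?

The doses are what catch my attention, because E3330 at 2 to 10 µM leaves little room for losing drug to the medium. Both compounds are lipophilic quinones, and I would expect albumin to bind them. Many serum-free stem cell media contain a great deal of albumin, so the free concentration could be far below what we add. We might then see normal expansion, and you would drop the redox activity without it ever having been properly inhibited.

I don't think the rest of the design would catch that. The nuclease inhibitor has its own binding properties, so its success would say nothing about exposure to these two. Renewing the drug helps with decay but restores the same binding equilibrium. Six donors and triplicates would just make a false negative more precise, and transplantation only follows an effect.

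That leads me towards replacing albumin with polyvinyl alcohol. I would hesitate if that compromised the cells, but this kind of medium supports mouse stem cell expansion with SCF and TPO, and your low oxygen suits it. It also lets us know the ingredients, whereas a proprietary mix may contain added thiols that react with quinones. Your mixed starting population doesn't change the choice, since each donor has its own vehicle control and you are counting the stem cell phenotype directly.

The opposite risk is that more free drug causes general quinone toxicity. Your dose ranges and viability readout should expose gross killing, although even agreement between these related compounds would not prove that they act through APEX1.

I am fairly confident in the choice, though less sure how much inhibition these doses will achieve. Please put down albumin-free Ham's F-12 with 0.1% polyvinyl alcohol, 1× insulin, transferrin, selenium and ethanolamine supplement, 10 mM HEPES and 1× penicillin, streptomycin and glutamine, plus 10 ng/mL SCF and 100 ng/mL TPO. Ask for carrier-free cytokines so that albumin does not come back in with them. If expansion is unaffected, confirm that the drugs suppressed a redox-dependent output, such as NF-κB target expression, before dropping this activity from the project.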